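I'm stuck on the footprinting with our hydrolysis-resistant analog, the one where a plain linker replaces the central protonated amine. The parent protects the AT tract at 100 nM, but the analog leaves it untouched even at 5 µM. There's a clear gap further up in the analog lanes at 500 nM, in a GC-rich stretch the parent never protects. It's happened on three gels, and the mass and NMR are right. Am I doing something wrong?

Probably not. Your analog appears to have reversed its sequence preference. The parent works, the compound checks out, and the same new footprint on three gels is a result worth following up.

That protonated amine probably did two jobs: attracting the parent to the narrow, strongly negative AT minor groove, and keeping it out of GC sites by clashing with guanine amino groups. Removing it would weaken AT binding and lift the GC penalty, so the remaining scaffold's own preferences can put GC ahead. The linker also changes flexibility, which could favor a wider GC groove, perhaps as a stacked dimer, or another binding mode. The gels don't establish the mechanism, and the gap could still be a local structural change that reduces cleavage.

I'd proceed in this order:

1. Map the gap against a Maxam-Gilbert G+A ladder, running the gel longer or moving the label closer to resolve it. Quantify your existing lanes against unaffected bands. Normal cutting on both sides argues against general nuclease inhibition or overdigestion.
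2. Titrate from about 10 nM to 5 µM in twofold or threefold steps, with matched solvent and pH and at least half the DNA left uncut. Saturable protection gives an apparent affinity, and an unusually steep curve suggests cooperative binding.
3. Footprint the other strand. With DNase I, a minor groove site usually gives protection offset by two or three bases toward each 3′ end.
4. Test short duplexes containing the GC site, a mutated version and the AT tract by UV melting with both compounds. This is the quickest independent check: the analog should preferentially stabilize the GC site and the parent the AT tract. Keep the duplexes short or the salt low so that the GC transition stays measurable.

If melting is ambiguous, use SPR or a CD titration, and use hydroxyl radical footprinting for tighter boundaries. Keep DMSO and glycerol out of the latter, since they scavenge radicals.

If you still need a stable AT binder, try a linker that retains the positive charge and hydrogen bond donor while removing the labile bond, and check that it rejects the GC site too. This analog can't stand in for the parent in sequence-dependent experiments, but keep it, because a switch to GC recognition may be the more interesting finding.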